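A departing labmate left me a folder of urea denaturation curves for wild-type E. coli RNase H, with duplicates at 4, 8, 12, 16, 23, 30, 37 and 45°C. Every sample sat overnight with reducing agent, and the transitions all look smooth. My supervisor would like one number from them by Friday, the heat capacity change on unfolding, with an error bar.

The tempting move is to fit all eight temperatures, but three fall under 15°C, where this enzyme's apparent stability forms a plateau. Long incubation and reductant do not prevent it, although it depends on a cysteine. Near 5°C I should expect an excess of around 1 kcal/mol, enough to pull ΔCp well down.

I will therefore begin with 16 through 45°C and fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], where T is absolute temperature, Ts locates the maximum and ΔHs is the unfolding enthalpy at that maximum. Overlaying the colder values will show whether they sit consistently high, beyond both duplicate scatter and the prediction's uncertainty.

Next I will tabulate ΔCp with lower limits of 4, 8, 12, 16 and 23°C. I expect it to increase and then stabilize, and I will retain every temperature that follows the curve.

The error bar will come from resampling duplicates within temperatures, accompanied by residuals and that table, since resampling misses bias. I will report the excluded range as a probable departure from two-state behavior whose cause is unknown.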